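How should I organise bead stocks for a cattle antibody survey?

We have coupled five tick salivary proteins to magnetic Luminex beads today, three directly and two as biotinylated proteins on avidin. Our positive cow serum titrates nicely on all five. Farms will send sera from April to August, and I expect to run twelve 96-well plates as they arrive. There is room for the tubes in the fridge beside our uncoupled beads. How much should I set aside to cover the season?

Each reading comes from antibody binding to protein on a bead, so it reflects that protein's condition as well as the serum. Over weeks at 4°C, less stable antigens, especially biotinylated ones, can gain or lose signal. That could pass for seasonal exposure, and no single plate factor corrects both directions.

Freeze your stock today, because coupled beads tolerate one thaw. Suspend each blocked region in PBS, pH 7.4, with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. You need no glycerol. One plate takes 96 × 500 × 1.25 = 60,000 beads per region, including excess. Put twelve such aliquots per region, plus spares, at −80°C in the dark.

Your tick proteins need checking, so refrigerate one set and compare it tomorrow with a thawed set, titrating positive serum in triplicate. Look for overlapping curves and a between-condition coefficient of variation below about 10%. Couple any failing antigen fresh in small batches.

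For each plate, thaw, resuspend and pool one set, and never refreeze. The six-month limit rests on one laboratory's practice, so chart freshly thawed control serum throughout.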